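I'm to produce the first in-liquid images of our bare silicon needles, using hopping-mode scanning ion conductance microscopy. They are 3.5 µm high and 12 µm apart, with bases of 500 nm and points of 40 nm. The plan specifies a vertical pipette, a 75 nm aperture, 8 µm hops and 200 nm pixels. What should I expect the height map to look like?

The obvious fear is hitting a needle while moving between pixels, but the hops clear them by more than 4 µm.

What interests me more is that nearly all of the object's surface runs along the probe's line of approach. The familiar picture of a blunt probe drawing a fattened, full-height outline assumes that every surface halts it. If halting depends on a sufficient change in signal, a surface met at a glancing angle may never enter the record.

My wall angle is arctan[(500 − 40)/(2 × 3500)], just under 4°. The point is narrower than the aperture and a fifth of a pixel across. Beside such a wall, ions probably flow freely enough that the setpoint is reached only near the substrate. I should expect an almost featureless map, short by the full 3.5 µm, which could easily be blamed on a failed etch.

To see needles that vertical hopping misses, I need to change the direction of approach. I'll incline the pipette and hopping axis to 33° above the chip. The minimum hop becomes about 6.4 µm, so 8 µm still serves. Raw profiles should resemble steps, and I'll correct the slope and rotate them into substrate coordinates before measuring. As no cutoff angle is known, I'll try these settings on an array already measured by electron microscopy, then check it for damage.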